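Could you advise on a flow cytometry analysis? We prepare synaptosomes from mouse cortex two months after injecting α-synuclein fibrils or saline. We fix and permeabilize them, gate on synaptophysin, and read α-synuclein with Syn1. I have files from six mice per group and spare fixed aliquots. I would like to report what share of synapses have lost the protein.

A cytometer records bound antibody, so events dim when protein leaves or when its epitope is covered. Syn1 binds residues 91–99, bordering the fibril core, and aggregation may hide them. Stain spare aliquots from every mouse with a C-terminal antibody such as Syn9027 (130–140). Fix each antibody's gate using its own negative control. For each, report the positive fraction, but lead with intensity loss, 100 × (1 − fibril mean / saline mean), using per-mouse averages. A shared decline supports depletion. Extra negative events with Syn1 alone may still contain protein.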